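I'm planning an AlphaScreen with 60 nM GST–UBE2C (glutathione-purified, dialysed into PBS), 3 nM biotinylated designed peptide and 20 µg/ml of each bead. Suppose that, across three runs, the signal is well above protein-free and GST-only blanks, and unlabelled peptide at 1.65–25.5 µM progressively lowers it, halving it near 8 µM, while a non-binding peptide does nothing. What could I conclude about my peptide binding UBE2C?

The first thing to consider is whether the GST fusion presents UBE2C properly. A tag can cover a surface or impair catalysis, but obstruction would usually cost you binding, and binding does not require enzyme turnover. To mislead you, the fusion would have to create a sequence-selective site absent from both GST and native UBE2C. That is unlikely for a compact, stable E2 domain, and your GST-only blank argues against binding to the tag itself.

A competitor could also lower the signal by quenching singlet oxygen or disturbing the beads. It would need to halve the signal at just 8 µM, which is unlikely for an ordinary soluble peptide. The inactive control peptide argues against a general peptide effect, and the biotinylated version independently gives a UBE2C-dependent signal.

The remaining question is how closely the midpoint reflects affinity. Both 60 nM protein and 3 nM tracer are far below 8 µM, so depletion of the competitor is negligible. However, the beads make multivalent contacts, which can shift the midpoint away from the solution dissociation constant.

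You could conclude that your peptide binds UBE2C specifically in this assay, and that the unlabelled form competes with an IC50 of about 8 µM, consistent with micromolar affinity. Report that as an approximate IC50, since your range extends only about threefold above it and may not define the lower plateau. An exact Kd, the binding site and any inhibition of ubiquitin transfer would need their own measurements.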